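Four days after a mouse heart attack, most fibroblasts containing the activation protein αSMA show no signal from its fluorescent reporter, probably because the reporter lags. The bright cells are mostly genuine, but many others are misfiled as inactive. In general, a label can be accurate about what it marks while omitting most of its target.

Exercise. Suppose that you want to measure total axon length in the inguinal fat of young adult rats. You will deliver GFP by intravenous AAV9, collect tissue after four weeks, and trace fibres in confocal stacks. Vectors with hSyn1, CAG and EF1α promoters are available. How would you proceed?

Solution. A total depends on complete labelling, since every omission lowers it. Dark axons, like dark fibroblasts, would go uncounted, however clean the image looked.

In mouse inguinal fat, systemic AAV9-hSyn1 can miss tyrosine hydroxylase (TH) and CGRP axons, despite widespread synapsin, and anti-GFP does not retrieve them. The cause is unknown, so a later harvest cannot be assumed to help. Findings differ among labs, and in rats this is only a suspicion.

Start with EF1α, which in mice labels both classes with less background than CAG, and pilot it beside hSyn1. Counterstain for TH and CGRP to identify axons, and calculate the GFP-positive fraction of each class. Choose by coverage first and background second.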